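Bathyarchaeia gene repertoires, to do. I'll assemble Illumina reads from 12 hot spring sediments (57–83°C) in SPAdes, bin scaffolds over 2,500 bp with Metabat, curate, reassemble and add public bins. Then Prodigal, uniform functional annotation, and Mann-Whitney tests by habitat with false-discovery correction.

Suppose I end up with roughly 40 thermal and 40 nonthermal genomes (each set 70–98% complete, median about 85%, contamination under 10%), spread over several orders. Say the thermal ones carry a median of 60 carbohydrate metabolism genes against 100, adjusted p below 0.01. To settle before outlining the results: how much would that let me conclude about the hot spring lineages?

Picture one of your cells as its sediment is lifted from the spring. Within minutes it cools and meets oxygen, and during transport its metabolism stalls and it may die. Its transcripts change, but its gene inventory stays put, and a slow-growing anaerobe has no opportunity to evolve a different one on the way to the freezer. The property you want is still there at extraction.

Its chromosome is then sheared, sequenced and reassembled, and some genes land on short scaffolds or miss their bin. Could that make it look poorer than its cool-water relatives? To turn 100 genes into 60, thermal genomes would need to be roughly 50% complete against 85% for the others. Your groups share both range and median, and a rough correction gives 71 against 118, leaving the same 40% deficit. Accessory genes can drop out more readily than completeness markers suggest, but both groups face that loss, and it would have to be very lopsided to explain this gap.

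The cell also arrives with its ancestors' genes, so close relatives are not independent instances of adapting to heat. If all your thermal genomes belonged to one clade, a single ancient loss could explain the pattern. Their spread over several orders makes that less likely, and showing the contrast within orders containing both habitats will indicate how consistently it recurs.

You can conclude that the sampled hot spring Bathyarchaeia carry a substantially smaller repertoire of recognizable carbohydrate metabolism genes, by about 40%, and that incomplete recovery is not a credible explanation. That is consistent with narrower carbohydrate metabolic potential, although it does not establish that heat caused the difference or reveal what the cells consume in the spring. Report estimated genome sizes and the carbohydrate share of all genes alongside the counts, so readers can see whether the reduction is specific or part of a generally smaller genome.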